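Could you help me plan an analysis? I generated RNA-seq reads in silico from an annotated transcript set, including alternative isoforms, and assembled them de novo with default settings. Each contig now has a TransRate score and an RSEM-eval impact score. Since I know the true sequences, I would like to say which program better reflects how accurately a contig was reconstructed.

Most people would first correlate each score with accuracy and pick the larger coefficient. That blends grading of sequence quality with treatment of redundancy. A faithful contig whose reads all go to a longer version receives a bottom score, and a pile of these can change which program leads.

1. Pair contigs and transcripts by reciprocal best alignment, counting leftovers separately. Accuracy is twice the correct bases divided by the sum of contig and transcript lengths.
2. Plot scores against accuracy, looking for a low band that reaches accurate contigs.
3. Mark TransRate's minimum and, provisionally, impact scores of zero or less. Verify that accurate marked contigs sit inside others and hold almost no reads.
4. Calculate both Spearman coefficients on all pairs, using average ranks for ties.
5. Repeat after dropping anything marked by either program, keeping the rows identical.
6. Present both analyses together, with marking rules, counts, coefficients, and paired bootstrap intervals for the differences.

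Claim a winner only if the two agree. Otherwise, say that the order depends on bottom-scored contigs. Step 5 cannot stand alone, because the scores under test chose its rows.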